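Scanning an implant is meant to reveal whether it carries mineral. Yet cell-laden gels mineralized in culture and placed under mouse skin can lose their mineral within about five weeks without a bone-inducing factor, possibly because retained growth factors act only briefly. An empty late scan, like any late negative, cannot separate "never present" from "already gone".

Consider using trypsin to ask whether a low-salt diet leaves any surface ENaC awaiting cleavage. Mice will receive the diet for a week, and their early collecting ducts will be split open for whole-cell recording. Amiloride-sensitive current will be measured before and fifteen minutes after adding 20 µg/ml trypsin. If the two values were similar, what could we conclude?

The design leaves a gap in which a response could come and go, with the extra current as the mineral and the second reading as the scan. Trypsin's effect here usually crests within 3–5 minutes and then recedes, probably as channels are degraded. This segment's current also rises spontaneously. Similar values could therefore conceal activation, loss and drift together, and would not establish that every channel was already cleaved.

An interpretable experiment cycles 4 µM amiloride every two minutes throughout. For each cell, calculate R, the amiloride-sensitive current at +3 minutes divided by that at −1 minute. Then subtract the mean R of mock-treated cells from the same segment and diet. Conclude that little trypsin-activatable current exists only if this difference lies convincingly near zero.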